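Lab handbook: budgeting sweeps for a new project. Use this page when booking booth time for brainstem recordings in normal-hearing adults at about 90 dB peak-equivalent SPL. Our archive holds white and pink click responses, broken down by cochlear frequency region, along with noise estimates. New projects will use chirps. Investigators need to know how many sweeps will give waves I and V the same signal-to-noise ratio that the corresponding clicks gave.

1. Pilot real chirps against spectrum- and energy-matched clicks. Shifted archive bands overpromise, because loud chirps also shrink basal responses, probably by desynchronizing on- and off-frequency drive.
2. Pilot each spectrum separately. Pink adds basal loss without extra percentage apical gain, so expect smaller savings even for wave V. Evidence is limited, so check for shrinkage by subtracting successive highpass-masked responses.
3. Divide the click sweep count by the squared broadband chirp-to-click amplitude ratio, because noise falls with the square root of sweeps. Until measured, assume no wave-I saving with pink.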